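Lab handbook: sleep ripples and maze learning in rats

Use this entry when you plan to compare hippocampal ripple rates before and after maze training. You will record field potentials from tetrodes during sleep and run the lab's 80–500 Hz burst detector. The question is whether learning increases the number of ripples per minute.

A quick tally could report extra gamma as extra ripples. In human interictal slow-wave sleep recorded with macroelectrodes, roughly one detection in five peaks under 80 Hz despite sharp filtering. For rat tetrodes, begin by auditing about 50 detections per animal.

1. Stockwell-transform one unfiltered second around each, because filtering hides slower power.
2. Read the spectrum at the filtered trace's Hilbert envelope maximum, where the burst is strongest.
3. Seek the peak across 60–500 Hz, since starting at 80 Hz excludes lower answers. Deal with any 60 Hz hum beforehand.
4. To exclude spikes, require the trough between 40 Hz and the peak to stay below 0.8 times peak power, and the peak above half the nearest maximum below that trough, across the envelope's half-maximum width. Drop peaks above 500 Hz as artifacts.
5. Because slower activity might mask a ripple, confirm low peaks by several regular raw cycles exceeding 12.5 ms, survival after baseline correction and no distinct peak above 80 Hz.

Unless low peaks are nearly absent, tally confirmed cases separately as gamma.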